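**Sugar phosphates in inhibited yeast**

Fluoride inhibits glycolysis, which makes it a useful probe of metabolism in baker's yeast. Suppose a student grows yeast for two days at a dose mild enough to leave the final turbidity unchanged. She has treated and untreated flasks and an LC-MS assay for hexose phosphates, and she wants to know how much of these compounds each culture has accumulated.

Charge holds a metabolite inside a cell only while the membrane is intact and nothing exports it. Normal turbidity guarantees neither condition. Fluoride-fed *Pseudomonas putida* can grow well with damaged membranes, and its engineered sugar phosphate product, 5′-FDRP, ends up mostly outside, by an unresolved route. Yeast may differ, so the student should assay medium, wash, and pellet. Each amount is concentration times volume divided by spike recovery, expressed per equal culture volume. She should compare their sums per dry weight and report the medium's share. Pellets alone could miss most of the material.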